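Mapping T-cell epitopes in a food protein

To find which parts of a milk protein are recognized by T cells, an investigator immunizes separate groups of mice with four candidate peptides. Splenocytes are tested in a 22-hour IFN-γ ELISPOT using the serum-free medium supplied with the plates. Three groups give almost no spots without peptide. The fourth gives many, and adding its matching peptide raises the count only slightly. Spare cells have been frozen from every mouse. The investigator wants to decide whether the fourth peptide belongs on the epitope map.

Subtracting the background would suggest a weak epitope in mice whose cells were already active. Both conclusions assume that the medium is inert. Serum-free media can contain albumin and other proteins, however, and one immunogen may prime cells that respond to an ingredient while others do not. The three clean groups therefore cannot clear the medium. If the same cells respond to medium and peptide, subtraction also removes part of the real response.

The essential test is to run the same cells in two media.

1. Prepare base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard concentrations of sodium pyruvate and penicillin-streptomycin. Add no serum, albumin or serum substitute. This supports mouse splenocyte recall for up to 24 hours.
2. Thaw cells from all four groups and divide each animal's sample between RPMI and the supplied medium. Repeating the original condition prevents an effect of freezing from being mistaken for an effect of medium.
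3. Use the assigned medium to resuspend cells, dilute peptides and fill wells.
4. In both media, plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide, starting at 20 µg/mL.
5. For each animal and medium, record the background and calculate the specific response as matching-peptide spots minus no-peptide spots.

If background returns in the supplied medium but collapses in RPMI while the specific response survives, report it as medium-dependent and build the map from RPMI results for every group. If both collapse, examine viability and a positive control. Background that persists in both media makes activation in vivo more plausible, without proving it.

The evidence for this artifact is limited. Cross-reactivity is suspected, but no ingredient has been identified, so each new immunogen needs its own comparison. Longer cultures and other cell types may not survive without protein and require separate testing.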